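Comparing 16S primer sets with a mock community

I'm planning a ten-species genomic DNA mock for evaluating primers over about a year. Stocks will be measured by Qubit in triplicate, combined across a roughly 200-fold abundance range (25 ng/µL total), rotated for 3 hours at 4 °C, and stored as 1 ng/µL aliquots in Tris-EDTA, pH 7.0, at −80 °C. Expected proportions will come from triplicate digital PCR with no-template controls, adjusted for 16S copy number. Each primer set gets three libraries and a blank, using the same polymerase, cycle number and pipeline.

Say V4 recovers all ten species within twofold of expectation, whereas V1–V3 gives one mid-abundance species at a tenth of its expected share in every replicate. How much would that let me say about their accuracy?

Follow that species' DNA through your protocol. It spends three cold hours mixing gently, then sits frozen, with EDTA holding the magnesium that nucleases need. Could it decay or stick to the tube over the year and mimic primer bias? About 90% of its targets would have to disappear while the other nine genomes were spared. Hydrolysis at −80 °C is negligible over a roughly 500-base target, and adsorption at 1 ng/µL should be modest and largely indifferent to species. It should thaw essentially as digital PCR measured it, which its normal V4 recovery supports.

Its paths diverge at annealing, where a mismatched primer can repeatedly pass it over. Later, its longer V1–V3 reads might fail merging or be misassigned, so check its primer sites and where its reads end up.

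You could say that V4 is more accurate for this community under your conditions, and that V1–V3 reproducibly under-reports that species about tenfold, most likely through primer mismatch. That is far beyond plausible error in your reference values. The ranking covers these ten species with your PCR and pipeline, and V4 may have its own blind spots among taxa you haven't included.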